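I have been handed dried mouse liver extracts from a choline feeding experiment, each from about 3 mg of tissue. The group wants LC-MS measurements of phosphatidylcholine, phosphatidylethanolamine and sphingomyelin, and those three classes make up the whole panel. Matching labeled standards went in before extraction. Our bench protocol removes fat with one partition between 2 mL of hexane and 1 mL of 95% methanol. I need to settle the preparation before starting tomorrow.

Does anything here argue against 95% methanol? It would if I needed ceramides. In this partition, 5% water costs more than half their signal relative to dry methanol, so I would drop to 2%, which costs about a quarter and still removes most fat. But ceramides are not on this panel. All three requested classes favor methanol at 5% water, including sphingomyelin despite its ceramide backbone. I will follow the bench protocol unchanged, dry the lower layer, and quantify each class against its standard as usual.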